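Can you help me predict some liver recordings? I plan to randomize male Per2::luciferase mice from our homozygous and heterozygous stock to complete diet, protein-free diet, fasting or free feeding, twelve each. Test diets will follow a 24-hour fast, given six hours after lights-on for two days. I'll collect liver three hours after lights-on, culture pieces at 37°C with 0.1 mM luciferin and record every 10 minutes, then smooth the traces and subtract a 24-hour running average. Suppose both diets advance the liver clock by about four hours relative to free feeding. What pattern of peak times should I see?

Mixing homozygous and heterozygous mice will vary the brightness, since two reporter copies give more light. However, scaling a trace doesn't move its peak, and any small genotype effect on timing is spread across groups by randomization, so it won't obscure four hours.

Expect both diet groups to peak together, about four hours before the freely fed mice. If controls peak roughly 42 hours after the last lights-on, for example, both should peak near 38, with damped peaks following about every 24 hours. That would indicate that dietary protein isn't required for the advance. Your assumption doesn't fix the fasting group's timing, which will show how much food withdrawal alone shifts the clock.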